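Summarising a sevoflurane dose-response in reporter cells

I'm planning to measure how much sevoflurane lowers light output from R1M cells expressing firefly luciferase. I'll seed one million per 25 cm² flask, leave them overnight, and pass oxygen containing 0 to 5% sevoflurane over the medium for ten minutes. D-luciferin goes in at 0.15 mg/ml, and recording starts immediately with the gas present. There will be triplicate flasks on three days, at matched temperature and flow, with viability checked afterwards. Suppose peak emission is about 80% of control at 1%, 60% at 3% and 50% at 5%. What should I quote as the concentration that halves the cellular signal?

The response reaches half of control at your highest dose, without a defined lower plateau. That would matter if you wanted the midpoint of maximal inhibition, which depends on the fitted floor. You want the concentration that halves the signal, however, and you have measured that directly, with the 1% and 3% values leading smoothly towards it.

Quote **about 5% sevoflurane (v/v in the delivered oxygen)** as halving peak emission relative to oxygen alone, after ten minutes' exposure with 0.15 mg/ml D-luciferin. Describe it as an apparent, absolute IC50 for intact R1M cells under these conditions, and give the temperature, medium volume and variation across the three days.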